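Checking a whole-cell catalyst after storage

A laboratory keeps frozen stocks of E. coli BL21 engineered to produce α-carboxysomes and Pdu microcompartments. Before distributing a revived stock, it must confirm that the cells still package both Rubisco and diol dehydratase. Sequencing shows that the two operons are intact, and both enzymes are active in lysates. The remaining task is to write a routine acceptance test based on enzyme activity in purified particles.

Most analysts would first choose the more convenient purification and test its product for both enzymes. That can condemn a sound stock. Although these compartments are comparable in size and can have shell proteins in common, either purification may yield only its own compartment's activity.

The acceptance test should instead specify two aliquots of unlysed culture. The first is processed by the standard sonication and sucrose-gradient protocol for carboxysomes, and the second by the standard detergent and pelleting protocol for Pdu compartments. Both are followed without alteration, as the basis of their selectivity is unknown. Each preparation is assayed for both enzymes and inspected for intact particles. Rubisco in the first and dehydratase in the second support packaging of both, even if the other two readings are blank. An enzyme absent from both must be traced through the discarded fractions.

Limits should allow for lower specific activity than in single-operon strains, perhaps about half for dehydratase. These expectations rest on Salmonella only, so validate the test by running single-operon BL21 strains through both protocols.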